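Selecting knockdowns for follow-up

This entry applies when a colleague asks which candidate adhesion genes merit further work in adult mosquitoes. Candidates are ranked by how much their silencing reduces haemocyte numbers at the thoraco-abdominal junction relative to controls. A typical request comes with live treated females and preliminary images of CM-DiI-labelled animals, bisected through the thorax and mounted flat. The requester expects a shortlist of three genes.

A cut through the thorax disrupts flight muscle beside the very cells being scored. The damaged fibres incorporate CM-DiI and obscure haemocytes, so an apparent hit could simply be a rougher dissection. Base the shortlist on intact animals.

1. Inject about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS. Keep the wound small and clear of the junction to limit local damage.
2. Allow 20 minutes at 27°C for labelling, then cold-anaesthetise to stop movement.
3. Position each uncut female dorsal side up with her wings aside. Put no pressure on the thorax, because the muscle must stay undamaged.
4. Count promptly through the cuticle, checking nuclei where visible. Use fixed landmarks so that animals are comparable.
5. Confirm similar visibility across treatments, since pigment and depth can still conceal cells.
6. Only then dissect and recount a subset, noting newly fluorescent fibres. Intact minus dissected counts estimate the loss, for which no standard correction exists.
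7. Rank genes using intact counts for both knockdowns and controls, because mixing preparations can create false differences.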